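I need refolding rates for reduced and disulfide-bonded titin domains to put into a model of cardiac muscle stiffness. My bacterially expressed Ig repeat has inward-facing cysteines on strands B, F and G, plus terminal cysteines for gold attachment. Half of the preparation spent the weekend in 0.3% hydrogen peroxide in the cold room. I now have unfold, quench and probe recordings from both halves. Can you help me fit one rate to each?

Fitting one rate per tube could wrongly tell your model that disulfides hardly affect refolding. Buried cysteines can withstand days of peroxide, so your treated half may be mostly reduced.

Inspect the first pulses. At 100–170 pN, expect about 26 nm for reduced domains, 6 nm for B–G bonds and 10 nm for B–F bonds. Divide shortened unfolding steps by all unfolding steps, ignoring delayed rearrangements near 4 or 17 nm. Use pulses that also open the potentially stronger reduced domains.

If long steps dominate, remake the sample with copper. Incubate protein free of reductants and chelators overnight in 1 mM CuCl₂ plus 0.3% peroxide. Compare 4 °C with room temperature, as the recipe is established for few domains. Recover the attachment thiols with 20 mM TCEP on ice for 30–60 minutes, which well-buried bonds survive. Gel-filter into 10 mM HEPES pH 7.2, 150 mM NaCl and 1 mM EDTA, and check mass and aggregation.

Then recount, and fit refolding separately for each step class.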